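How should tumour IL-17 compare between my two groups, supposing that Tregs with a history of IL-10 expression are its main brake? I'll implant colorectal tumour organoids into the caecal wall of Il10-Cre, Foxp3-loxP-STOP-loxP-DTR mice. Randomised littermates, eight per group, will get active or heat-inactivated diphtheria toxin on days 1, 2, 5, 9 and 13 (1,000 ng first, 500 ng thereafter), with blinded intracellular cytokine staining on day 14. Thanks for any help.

Il10-Cre permanently removes the STOP cassette in cells that have expressed IL-10, but the receptor is made only where Foxp3 is active. Active toxin will therefore kill Tregs with a history of IL-10 expression while sparing other Tregs and Foxp3-negative IL-10 producers. Heat-inactivated toxin leaves them all in place.

Could the targeted cells recover between doses and restore the brake? Some will reappear during the four-day gaps, but erasing the effect would require near-complete recovery for much of the experiment. Replacements become sensitive as they express Il10 and Foxp3, your doses are in the usual range for Treg depletion, and the last comes just a day before staining. The population should stay substantially depleted.

With their main restraint removed for most of two weeks, IL-17-producing cells have time to expand and increase their output. Tumour IL-17 should be higher in the active-toxin group on day 14, seen chiefly as a greater frequency of IL-17-positive CD4 T cells than in the controls.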